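An intervention that disturbs the making of a signal can be mistaken for one that changes the thing measured. Study two examples.

Enzymologists time an enzyme's closure by adding a ligand that traps the closed form. A mutation that impairs proton transfer can slow the trap's own chemistry. That delay is charged to closure, which then seems slower than it is.

Fly researchers score food choice by the colour of dye in the gut. Papaverine, for unknown reasons, makes one blue dye less visible over time. Flies that ate blue papaverine food can appear to have refused it, so avoidance is exaggerated.

In both, the variable under test also reaches the means of detection.

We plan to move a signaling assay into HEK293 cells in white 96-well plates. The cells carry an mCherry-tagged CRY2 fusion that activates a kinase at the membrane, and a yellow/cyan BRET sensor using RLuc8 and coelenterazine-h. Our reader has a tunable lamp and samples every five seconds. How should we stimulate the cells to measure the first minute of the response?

| Case | Variable | Question | Exposed step |
|---|---|---|---|
| Enzyme | Mutation | Closure | Trapping |
| Fly | Papaverine | Feeding | Dye visibility |
| Plate | Light | Kinase activity | Luminescence |

The table tells you where to look, but the direction must be learned. In HeLa cells, a few seconds near 440 nm, close to CRY2's absorption peak, dim RLuc8/coelenterazine-h and raise the yellow/cyan ratio for up to about two minutes. If this carries over to the plates, false activation could span your whole measurement.

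Unlike the trap or the dye, this reporter can stay, because the stimulus is adjustable.

- Start with 100 ms at 490 nm and about 55 µW/cm², excluding light near 440 nm.
- Find the lowest dose that reliably sends mCherry to the membrane, and match it in the reader.
- Pulse sensor-only wells containing substrate, and proceed if their ratio holds steady.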